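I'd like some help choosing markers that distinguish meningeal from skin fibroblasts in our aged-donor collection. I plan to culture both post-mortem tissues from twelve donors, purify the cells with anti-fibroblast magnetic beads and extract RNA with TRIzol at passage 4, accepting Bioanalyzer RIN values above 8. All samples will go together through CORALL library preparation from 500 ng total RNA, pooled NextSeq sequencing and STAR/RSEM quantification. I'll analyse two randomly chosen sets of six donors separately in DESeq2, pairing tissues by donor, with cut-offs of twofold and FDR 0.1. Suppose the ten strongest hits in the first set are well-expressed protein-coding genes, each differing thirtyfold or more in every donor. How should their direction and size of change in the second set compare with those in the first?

Let's ask what could produce a thirtyfold difference and then vanish in six more donors. We might suspect library preparation, sequencing or read assignment. However, biases from GC content, length and priming act on the same transcript in both tissues, so they largely cancel. Modest differences in RNA quality, or misassigned reads, could distort a scarce transcript or a close paralogue. But with intact RNA, ample input and everything processed together, we have no plausible route to thirtyfold errors in ten well-expressed genes, following tissue in every donor.

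Then we have selection: picking the top ten favours genes whose differences were overestimated by chance. Thirtyfold is about five log2 units, though, and every donor shows it, so sampling noise is probably a small part of the effect. Our second set comes randomly from the same collection, and fibroblasts retain much of their anatomical identity in culture.

We should therefore expect all ten to change in the same direction and by a similar amount, typically tens of times or more, perhaps slightly less on average. Exact ratios and ranks will shift, especially where one tissue has almost no counts. These should be strong markers for your passage 4 cultures.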